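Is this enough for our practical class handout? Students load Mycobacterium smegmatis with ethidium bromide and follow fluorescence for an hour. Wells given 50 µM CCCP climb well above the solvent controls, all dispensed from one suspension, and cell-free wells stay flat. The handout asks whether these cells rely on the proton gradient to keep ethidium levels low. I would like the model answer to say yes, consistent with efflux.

Curves like these arise because ethidium enters cells and fluoresces more brightly on binding nucleic acids, while pumps continually remove it. CCCP dissipates the proton gradient, export slows, and the signal climbs.

Trouble comes when that dye response is used to vouch for CCCP in an assay of some other drug. The second compound may show no change even though a pump from a proton-driven family helps keep it out, and resolving that takes transporter knockdowns in live and fixed cells. Your question is about ethidium itself, and you have observed its response directly. Nothing is being carried over between substrates or assay conditions, so the standard interpretation holds.

Have students subtract the matching cell-free blank, average replicate wells, and plot fluorescence against time. They can then divide the CCCP signal by the solvent signal at a common endpoint. Your model answer can read: "CCCP increases ethidium accumulation, consistent with efflux that depends on the proton gradient." The experiment does not identify a particular pump, but your handout does not ask for one.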